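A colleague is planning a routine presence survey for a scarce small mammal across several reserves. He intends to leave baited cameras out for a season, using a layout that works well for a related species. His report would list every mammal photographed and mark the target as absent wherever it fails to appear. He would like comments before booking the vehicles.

The step from no photograph to no animal needs a number that this plan lacks, namely how often the cameras detect the target where it is present. Neither a full species list nor success with a relative supplies it. Cameras can beat traps for some dunnarts, yet in one Queensland grassland outside rat plagues, seldom-rebaited, downward white-flash units confirm the Julia Creek dunnart at about a tenth of the box-trap rate. The likely reason is that species differ in how they respond to each device.

The picture changes from lab to lab, so he should run his own check before replacing any equipment.

First, he should choose a grid that the target is known to occupy and alternate cameras with live traps in short blocks. Both need equally fresh bait.

Second, he should count independent detections of the target, treating pictures as separate events after, say, a ten-minute gap. Ambiguous images should be scored once as the target and once as not, since that choice can shift the comparison a long way.

Third, he should divide each method's count by its working trap-nights to obtain p. The effort needed for a chance C of at least one detection is ln(1 − C)/ln(1 − p). For small p, a 95% chance takes about 3/p nights, so a tenfold lower rate demands about ten times the effort.

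Fourth, he should rework those figures using Poisson confidence limits on the counts. Even then, recaptures or sparser populations in the reserves can make the effort look more adequate than it is.

Finally, each blank should carry P = 1 − (1 − p)^n for the n nights achieved, and be called inconclusive when P is low.

I recommend booking vehicles for the occupied grid first. The main survey should use whichever method finds the target best there, with cost settling a tie.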